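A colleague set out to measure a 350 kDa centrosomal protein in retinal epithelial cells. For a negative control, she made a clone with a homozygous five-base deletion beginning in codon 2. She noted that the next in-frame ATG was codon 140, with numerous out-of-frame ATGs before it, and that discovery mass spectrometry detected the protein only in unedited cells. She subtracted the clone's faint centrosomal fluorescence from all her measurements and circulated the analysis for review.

Subtracting the edited clone is customary, but it assumes that the clone makes no protein. A frameshift this early can escape nonsense-mediated decay and leave up to roughly 10% of normal expression, probably through downstream initiation. Every corrected value could then be too low by that share of the wild-type level.

Neither of her reassurances closes the question. Expression can persist behind many out-of-frame ATGs, and peptide identifications can fall to zero while protein remains. Forcing quantification of unidentified peaks would supply only a rough upper bound. I recommend the following work, of which the fifth step matters most.

1. Measure the transcript by qRT-PCR. Normal or raised levels keep translation plausible. Ribosome association would add support without identifying the frame.
2. Map the epitopes and domains retained from codon 140. Losing 139 residues at 0.11 kDa each removes about 15 kDa, so the product could look full length on a blot.
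3. Try several antibodies and check whether each stains the centrosome.
4. Delete the gene independently. Confirm that its transcript is absent, and inspect the locus for rearrangements.
5. Stain unedited, frameshift and deletion cells in one session, adding overexposed images of cells whose centrosomes are normally brightest. Spots present in the frameshift clone but missing from the deletion indicate residual protein.
6. Calculate (M − N)/(W − N) from the mean unsaturated intensities of mutant, null and wild type. If M and N are indistinguishable across replicates, her original subtraction stands.

If she cannot obtain a null, she should subtract only independent background, such as a no-primary control, and report possible residual protein in a mutant with strongly reduced expression. Normal division in that clone would not establish dispensability. The 10% figure derives from a single large protein, with downstream initiation only inferred, so her clone could retain more or none.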